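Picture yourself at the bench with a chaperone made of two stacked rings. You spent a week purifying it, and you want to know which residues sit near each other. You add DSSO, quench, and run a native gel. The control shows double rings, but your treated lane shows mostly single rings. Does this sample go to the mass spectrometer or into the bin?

You can't tell yet. Modified rings may stay paired in solution and part only inside the gel. We don't know how often that happens, so check by size exclusion. Use one column that resolves one, two and four rings, and load treated and untreated protein at similar concentrations in physiological buffer. If both elute as double rings, digest the treated peak. If other peaks appear, keep the cleanly resolved double rings, and bin the batch only when too little remains. And don't demand many ring-to-ring links, because a small or lysine-free contact may give none.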